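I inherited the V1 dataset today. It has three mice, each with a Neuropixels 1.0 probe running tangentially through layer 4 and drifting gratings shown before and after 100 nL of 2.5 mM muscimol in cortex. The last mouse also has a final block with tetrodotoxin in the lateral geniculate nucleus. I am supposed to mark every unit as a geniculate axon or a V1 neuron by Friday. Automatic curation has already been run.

My first thought was to rank units by suppression and call the big drops cortical. That fails because an axon can itself fall to a fifth of baseline. I need to ask what is still firing in patches where V1 has essentially shut down.

I'll undo the curation first, since it may have removed small, sprawling axonal clusters. Then I need offset-corrected raw spike-band averages across all channels, up to 50,000 spikes apiece, clipped around 5 µV. My candidates will show a quick spike trailed by a second peak, over 1 ms long and over 10 channels wide.

For each, I'll tabulate the muscimol rate and muscimol/baseline alongside its neighbors' values, omitting changed waveforms and poorly silenced stretches. Something like 0.2 against 0.02 would fit, but I have no established boundary. I also need an "unclassified" column for mismatches.

The last mouse is my check, which matters because other labs' experience is mixed. Candidates there count as confirmed if geniculate silencing ends their firing. In the other two mice, I can only write "putative."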